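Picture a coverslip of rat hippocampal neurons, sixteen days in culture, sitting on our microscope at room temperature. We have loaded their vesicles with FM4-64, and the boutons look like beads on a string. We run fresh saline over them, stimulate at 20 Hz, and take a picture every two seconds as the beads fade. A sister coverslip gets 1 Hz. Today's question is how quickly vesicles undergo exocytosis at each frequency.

You will be tempted to fit those curves. But follow one vesicle. It fuses, its dye starts slowly leaving the membrane, and it may be retrieved with much of that dye still aboard. Flowing saline only removes molecules that have reached the water. Your observed rate is roughly the true rate times the fraction lost per fusion, so losing half makes exocytosis look half as fast.

We therefore repeat the experiment with a β-cyclodextrin scavenger, Advasep-7 or Captisol, starting around 1 mM. Wash with it after loading, and then keep it flowing, along with glutamate receptor blockers, during the baseline and every train. Please underline that. A wash cannot capture dye that is exposed afterward.

Collect a few minutes of baseline, rejecting runs that fade more than about 1.5% per minute. Applying that rule bouton by bouton would penalize dim ones. Close with 100 seconds at 20 Hz, subtract what is left, and normalize to baseline.

Now compute k = −(dF/dt)/F, using each window's starting fluorescence. Take windows of about 20 seconds at 20 Hz and 90 seconds at 1 Hz. Only a constant k justifies a single exponential.

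Did the dye really escape? Laboratories disagree on how well this works, so test it. Compare FM4-64 with and without scavenger, then try FM2-10 with scavenger. It dissociates about thirty times faster, so if it destains faster, improve clearance. Also confirm that a brief train, measured between rests, gives about the same fractional loss per stimulated second as the start of a long train.

At 20 Hz, expect a time constant near 30 seconds. That mostly reflects reserve recruitment, since the readily releasable pool empties within seconds. At 1 Hz, expect k to fall three- to fourfold over 25 minutes as easily mobilized vesicles destain first, and report each window separately.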